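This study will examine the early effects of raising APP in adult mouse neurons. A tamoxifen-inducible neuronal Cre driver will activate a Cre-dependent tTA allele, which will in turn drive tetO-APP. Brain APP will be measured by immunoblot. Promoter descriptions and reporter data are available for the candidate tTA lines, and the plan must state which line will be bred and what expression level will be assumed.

We will begin with ROSA-LNL-tTA and provisionally assume two to three times endogenous APP. The stronger promoter and better reporter performance of ztTA do not justify assuming more, because that line can yield no detectable transgene in such crosses. Evidence for this ranking is limited, and any untested combination may express nothing. Before expansion, about four induced triples will therefore be compared with uninduced triples and genotype controls. We will require a human-specific 6E10 band, then calculate fold expression as Y188 APP/GAPDH divided by the nontransgenic mean ratio.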